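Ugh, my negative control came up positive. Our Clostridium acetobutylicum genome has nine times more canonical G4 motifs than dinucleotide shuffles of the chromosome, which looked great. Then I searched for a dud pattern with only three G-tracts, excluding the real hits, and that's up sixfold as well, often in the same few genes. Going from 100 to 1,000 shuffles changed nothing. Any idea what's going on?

My bet is locally G-rich or repetitive coding sequence. Shuffling a whole AT-rich chromosome spreads those Gs out, making both patterns look enriched. More shuffles only estimate the same unsuitable expectation more precisely.

First, shuffle dinucleotides within 1 kb windows to preserve local composition and strand skew, and base any enrichment claim on that. Check 200 bp too, though small windows can absorb real signal. Handle the GC-rich rRNA operons separately. Plot GGG-run density out to 1 kb from the motifs, excluding the motifs themselves. Flanks above the genome average indicate patches.

Also translate the shared genes and dot-plot each against itself.

- If you see tandem repeats, merge overlapping hits, mask the repeats and recount.
- If you see glycine-rich stretches, also shuffle synonymous codons within each gene, preserving the protein.

Then compare the ratio of real to dud hits with that ratio in the new shuffles. Ninefold over sixfold leaves only 1.5-fold that might be G4-specific. If that disappears, report G-tract clustering.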